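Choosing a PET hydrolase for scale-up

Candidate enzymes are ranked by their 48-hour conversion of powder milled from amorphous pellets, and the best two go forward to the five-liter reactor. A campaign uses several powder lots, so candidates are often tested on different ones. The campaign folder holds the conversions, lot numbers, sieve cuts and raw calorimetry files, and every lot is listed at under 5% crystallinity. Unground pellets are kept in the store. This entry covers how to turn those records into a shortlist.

Pool conversions only across lots whose mobile amorphous, rigid amorphous and crystalline fractions all match the unground pellets. Milling can make mobile material rigid and harder to digest while crystallinity stays low, so a good enzyme can rank poorly because of its lot.

1. Gather first-heating scans for each lot and the pellets, because later heatings have lost the milling history. They should cover triplicate 5–10 mg samples, dried at room temperature and run from 0 to 300 °C at 10 °C/min with heat capacity calibrated. Rerun any that do not.

2. Measure the glass-transition step height, ΔCp. This is the deciding measurement, since only mobile material contributes. Extrapolate both baselines to the midpoint and divide the gap in W/g by the heating rate in K/s. Use a modulated scan's reversing signal if relaxation or cold-crystallization peaks distort the baselines.

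3. Calculate all three fractions to expose any hidden shift. The mobile fraction is ΔCp/(0.405 J/(g·K)). Crystallinity is (ΔHm − |ΔHcc|)/(140 J/g), using the melting and cold-crystallization enthalpies. The remainder is rigid amorphous material.

4. Compare each lot with the pellets, allowing three percentage points for crystallinity and five for each amorphous fraction. Adjust these unvalidated allowances to your scatter, because an error of 0.02 J/(g·K) is already worth five points of mobile fraction.

5. Set aside results from failed lots and retest those candidates on passing powder, made from pellets pre-frozen in liquid nitrogen and milled cold. Frictional heat is the probable cause of the shift. Do not rescale conversions by the mobile fraction, since it is not a ceiling on digestion.

6. Digest pre-frozen and deliberately uncooled powder of one sieve cut with one enzyme, and check that product tracks the mobile fraction. The penalty may approach twofold, but that figure is poorly established, and bulk scans can overlook surface damage.

7. Rank candidates on passing lots of the same sieve cut, so that particle size does not choose the winner.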